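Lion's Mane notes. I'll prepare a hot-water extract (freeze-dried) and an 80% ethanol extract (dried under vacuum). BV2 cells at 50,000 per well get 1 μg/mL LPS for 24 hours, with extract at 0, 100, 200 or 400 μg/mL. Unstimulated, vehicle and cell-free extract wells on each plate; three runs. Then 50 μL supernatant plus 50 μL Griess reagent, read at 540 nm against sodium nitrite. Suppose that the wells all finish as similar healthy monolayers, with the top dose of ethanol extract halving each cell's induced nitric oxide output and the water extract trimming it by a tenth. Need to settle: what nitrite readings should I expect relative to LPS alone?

Your Griess reading reflects nitrite accumulated over 24 hours, so it depends on both the number of producing cells and the output of each. An extract that killed BV2 cells or slowed their growth could therefore look anti-inflammatory. However, explaining a halving that way would take roughly half as many working cells over the incubation. You have similar healthy monolayers and a stated reduction per cell, so small differences in cell number would shift the result only slightly.

The extracts could also affect the measurement. Mushroom extracts can be brown enough to add absorbance at 540 nm, but your cell-free wells let you subtract that at each dose. Those blanks would not reveal consumption of nitrite or suppression of the colour reaction by reducing compounds. Such interference would need to remove a substantial share of the signal to alter the comparison, and nothing here suggests that it does. Spiking a known amount of nitrite into medium containing the top dose would check it easily, and is most useful for the small water-extract effect.

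With cell numbers matched, nitrite should follow nitric oxide output roughly in proportion. At 400 μg/mL, expect the ethanol extract to give about 50% of the LPS-induced nitrite and the water extract about 90%, after subtracting the appropriate blanks and unstimulated baseline and using the matching vehicle control. Total concentrations will be slightly higher fractions because basal nitrite remains. For illustration, if unstimulated cells give 2 μM and LPS alone gives 30 μM, you would read about 16 μM with the ethanol extract and 27 μM with the water extract. The lower doses will probably fall between those values and LPS alone. The ethanol effect should be clear, while the water effect may be hard to distinguish from variation across three runs.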